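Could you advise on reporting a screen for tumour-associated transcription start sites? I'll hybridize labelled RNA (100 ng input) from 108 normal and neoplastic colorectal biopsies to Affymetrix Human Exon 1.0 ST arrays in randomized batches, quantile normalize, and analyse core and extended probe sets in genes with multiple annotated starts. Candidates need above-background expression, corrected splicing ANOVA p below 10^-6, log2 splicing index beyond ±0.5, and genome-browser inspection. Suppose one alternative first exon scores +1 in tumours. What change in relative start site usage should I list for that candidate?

A log2 splicing index of +1 means that the first exon's signal, relative to its gene's overall signal, is twice as high in tumours as in normal tissue. The natural reading is a doubling of relative use of that start site.

Hybridization could mislead if the probes were near background, saturated or binding another transcript, since the exon might then fail to track its gene. However, each probe set is compared with itself across samples, so fixed affinity differences largely cancel. Your expression filter removes the main source of spurious indices, randomization guards against batch effects, and browser inspection lets you see whether neighbouring probe sets behave sensibly. Arrays also tend to compress fold changes, so the size is approximate, but there is no particular reason to doubt a candidate that passes these filters.

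List it as an approximately twofold increase in relative start site usage in tumours, estimated by array (log2 splicing index +1), with its corrected p value. This is a fold change in the start site's share, whose absolute percentage the index does not give.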